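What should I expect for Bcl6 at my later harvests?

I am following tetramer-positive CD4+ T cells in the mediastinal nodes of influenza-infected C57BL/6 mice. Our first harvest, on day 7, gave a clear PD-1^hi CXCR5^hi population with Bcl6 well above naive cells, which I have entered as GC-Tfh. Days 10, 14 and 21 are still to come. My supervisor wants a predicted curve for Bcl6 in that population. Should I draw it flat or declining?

Plots like yours arise because dendritic cell priming induces an intermediate amount of Bcl6, and some responders become PD-1^hi CXCR5^hi before any germinal center (GC) has formed. They look bright beside naive cells, yet resemble ordinary PD-1+ CXCR5+ cells in Bcl6. Maximal expression comes later and requires B cells.

So draw a large rise toward about day 14, when influenza GCs peak, with a possible fall as they wane. Your day 7 label is probably premature. Memory precursors should do little to pull the curve down, because those IL-7Rα+ cells mostly sit outside the high gate.

Here is how to test the prediction.

1. At every harvest, count GC B cells and examine sections for GL7+ IgD-negative regions. Expect GCs to start only after day 7.

2. Partition tetramer-positive CD44^hi CD4+ cells into CXCR5-negative, intermediate and high gates, and reuse those boundaries throughout.

3. Record Bcl6 mean fluorescence intensity (MFI) in each gate and in naive cells, with consistent staining and settings. This is the crucial measurement, since both early and mature cells score as positive.

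4. Calculate (high MFI − naive MFI) / (intermediate MFI − naive MFI). It should be near 1 now and well above 1 at the GC peak. Give raw MFIs alongside it, as the intermediate population can change too.

5. Use the name GC-Tfh only when GCs are present and Bcl6 is clearly above intermediate. Verify that the frequency of these cells follows that of GC B cells.

6. Once expansion subsides, divide the intermediate gate into Tigit+ IL-7Rα-negative cells, which lean toward GC-Tfh, and Tigit-negative IL-7Rα+ cells, which lean toward memory. Bcl6 should increase from Tigit-negative to Tigit+ to GC-Tfh. Skip this on day 7, when almost all responders express Tigit.

Results from different groups are mixed, so treat this first series as a pilot and measure your own fold change. The curve will describe populations and cannot show that individual early cells become GC-Tfh.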